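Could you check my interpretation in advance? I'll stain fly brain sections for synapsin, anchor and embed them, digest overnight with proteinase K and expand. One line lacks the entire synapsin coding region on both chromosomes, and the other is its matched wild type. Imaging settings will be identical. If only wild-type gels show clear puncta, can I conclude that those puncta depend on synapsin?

Yes. A blank after harsh processing can mislead, because small anchored remnants may persist unseen. In digested honeybee sections, for instance, fresh antibodies can bring up signal that a single round leaves dim.

But recovering a hidden target requires that it was there originally. Your deletion line makes no synapsin, so there are no synapsin fragments for the gel to retain or a second round to find. Meanwhile, clear wild-type puncta would show that your procedure preserves enough signal.

Stain once as planned, process the two lines together, and read that difference as evidence that the puncta require synapsin.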